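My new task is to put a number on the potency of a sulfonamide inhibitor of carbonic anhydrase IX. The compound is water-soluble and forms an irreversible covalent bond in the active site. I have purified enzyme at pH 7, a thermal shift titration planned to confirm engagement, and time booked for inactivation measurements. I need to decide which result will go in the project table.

The melting temperature may well stop rising at one equivalent. Would that need special treatment? It does with some reversible picomolar sulfonamides on this enzyme, because equilibrium theory predicts a continued rise and the fit takes its absence for weaker binding. Those are the compounds for which I would anchor at 1:1 and check at lower pH.

Mine attaches irreversibly, though. Once every enzyme molecule is modified, extra compound has no active site left to react with. A level Tm is exactly what complete modification predicts, and there is no equilibrium Kd to recover.

So the ordinary plan for a covalent inhibitor holds. I'll incubate enzyme with several inhibitor concentrations in excess, follow the loss of activity over time against a solvent control, and extract an observed rate constant for each. Then I'll fit kobs = kinact[I]/(KI + [I]), or take kinact/KI from the slope if the plot stays linear. The melts will serve as evidence of engagement, and kinact/KI goes in the table.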